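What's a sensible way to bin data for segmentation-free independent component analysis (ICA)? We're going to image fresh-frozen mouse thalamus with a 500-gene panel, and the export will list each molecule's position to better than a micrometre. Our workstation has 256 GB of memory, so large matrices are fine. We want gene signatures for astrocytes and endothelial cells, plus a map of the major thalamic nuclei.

Best answer: Your equipment will let you slice the data much more thinly than the statistics may bear. Any technique that learns patterns from things occurring together needs a reasonable haul in each sample. Give it one or two items at a time and the most distinct pattern available may be a single item.

That is probably what goes wrong with cell-sized bins on panels like yours. One square catches a little Cldn5, the next a little Flt1, and ICA may give each gene its own component. You would get sharp maps but lose the endothelial signature.

Try 40 µm first. Cells will share bins, yet scattered types still emerge with multiple markers at that size. Then run about 100 components at each of 10, 20, 30, 40, 60 and 90 µm. For every component, count the genes loading three or more standard deviations from the mean. Find where one-gene components shoot up as the bins shrink, and stay safely above that width while keeping your thalamic nuclei distinct.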